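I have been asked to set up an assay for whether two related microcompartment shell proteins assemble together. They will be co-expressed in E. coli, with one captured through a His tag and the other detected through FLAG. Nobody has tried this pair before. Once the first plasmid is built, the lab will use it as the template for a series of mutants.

Ordinarily I would tag both C-termini and move on, but that can hide real association. With Synechocystis CcmK4, a C-terminal tag appears to invite proteolysis, and same-end tagging weakens the CcmK3 signal. N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 works better. That is no universal rule, so I will co-express all four tag-position combinations of my pair, alongside His-tagged plus FLAG-tagged bait as a benchmark for efficient mixing. The arrangement giving intact, abundant bait and the strongest partner band becomes our template. Only then will I make mutants.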